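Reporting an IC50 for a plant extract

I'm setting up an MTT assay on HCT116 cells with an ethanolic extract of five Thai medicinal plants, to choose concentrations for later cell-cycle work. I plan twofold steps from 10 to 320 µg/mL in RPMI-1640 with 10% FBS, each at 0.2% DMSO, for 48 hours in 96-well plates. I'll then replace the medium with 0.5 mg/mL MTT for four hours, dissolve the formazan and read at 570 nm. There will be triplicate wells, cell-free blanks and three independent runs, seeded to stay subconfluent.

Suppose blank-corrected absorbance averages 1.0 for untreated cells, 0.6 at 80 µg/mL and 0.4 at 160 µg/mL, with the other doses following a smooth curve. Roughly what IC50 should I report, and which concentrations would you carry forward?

Your readings put 80 µg/mL at 60% of control and 160 µg/mL at 40%, so the halfway point lies midway between them on a log scale. That is the square root of 80 × 160, or about 113 µg/mL, and it is well bracketed by your doses.

One possible distortion is that plant pigments absorb light and polyphenols can reduce MTT directly, making the cells look healthier than they are. A false signal of 0.1 at both doses would move the true midpoint to 80 µg/mL. However, you remove the extract before adding MTT, and cell-free blanks carrying each dose through the same steps will account for residue on the plastic. A remaining error that large is unlikely. The solvent is also a small concern, since HCT116 cells generally tolerate 0.2% DMSO well and it is constant across doses. Just include it in the wells you define as 100%.

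MTT also reflects both cell number and reducing activity per cell, so it cannot distinguish arrest from death or slower metabolism. That limits what you call the result, but it doesn't undermine using it to choose doses, and your follow-up will help separate those explanations.

I would report an IC50 of roughly 110 µg/mL for MTT reduction at 48 hours, taking the final value and its spread from curves fitted to the three runs. Carry forward about 55, 110 and 220 µg/mL with a matched vehicle control, which should give roughly 70%, 50% and 30% of control signal. The lower two are likely to be the most informative for cell-cycle changes, while the highest may contain more dying cells. Keep cell density and medium volume per unit area similar when you scale up, and collect the floating cells with the attached ones.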